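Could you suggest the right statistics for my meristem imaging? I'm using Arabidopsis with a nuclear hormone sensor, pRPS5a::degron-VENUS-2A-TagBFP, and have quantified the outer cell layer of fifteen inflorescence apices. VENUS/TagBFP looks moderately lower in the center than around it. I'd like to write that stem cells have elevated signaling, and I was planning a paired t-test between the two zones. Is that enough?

That test could come out significant with no difference in signaling. Your construct's backbone gives a central dip even when there is no degron, so you need to show that your dip is deeper than that background.

Start by obtaining a nondegradable line with everything else unchanged. Include a degron-free version, since one with a mutated degron may be silenced, and check that the plants you will image express it in the meristem.

Image it alongside the sensor, using the same settings and layer. Express each control's ratios relative to its peripheral median, line up centers and primordia, and average them to see the background pattern.

For the statistics, reduce every plant to one raw center/periphery ratio. Divide the sensor average by the control average, and resample plants within each line for a bootstrap interval. An interval clearly below one supports your claim. Otherwise, or if you have no control, describe the dip without attributing it to hormone.

Afterward, confirm that hormone treatment shifts only the sensor downward, and try a FRET concentration sensor if one exists. Part of your dip may well be real.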